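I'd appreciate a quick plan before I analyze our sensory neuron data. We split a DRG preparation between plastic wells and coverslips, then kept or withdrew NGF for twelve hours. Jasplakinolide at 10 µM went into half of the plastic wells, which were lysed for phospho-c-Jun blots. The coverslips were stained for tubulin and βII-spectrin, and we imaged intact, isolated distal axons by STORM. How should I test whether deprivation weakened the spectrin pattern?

Use an ordinary periodicity comparison. Had the imaged axons been exposed to that dose of jasplakinolide, bare patches could have made the surviving pattern overstate protection. Your drug went only into the wells used for blotting, however, and deprivation this brief disorganizes spectrin without stripping it away.

Bin the localizations at 10 nm along each axon and average the autocorrelations of successive 1,900 nm pieces. Subtract the minimum around 95 nm from the maximum around 190 nm, then compare these values between fed and deprived axons. That answers your question.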